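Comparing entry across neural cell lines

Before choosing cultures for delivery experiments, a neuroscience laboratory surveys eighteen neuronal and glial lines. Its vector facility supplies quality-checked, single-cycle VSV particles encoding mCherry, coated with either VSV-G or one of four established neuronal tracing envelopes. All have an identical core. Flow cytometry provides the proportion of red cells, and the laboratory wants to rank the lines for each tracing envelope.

Most workers would begin with VSV-G, set aside the lines that stay dark, and use its signal to normalise the others. This assumes that VSV-G enters everything equally well. Yet a cell can resist that glycoprotein while being efficiently infected through another. Exclusion then loses a useful culture, and normalisation makes a line with fivefold poorer VSV-G entry look fivefold better for everything else.

Instead, let any envelope demonstrate that a line can report entry.

1. Expose equal numbers of cells from all eighteen lines to every stock. If the envelope set is reduced, add a broad control with a different receptor from VSV-G.
2. Define detection separately for each line, using replicate wells of dose-matched particles lacking an envelope.
3. Revisit negatives at around 72 hours, and dilute saturated conditions in tenfold steps.
4. Accept every line with a reproducible positive, whichever envelope produced it. Because the core is shared, failures of other validated stocks in that line suggest entry blocks. Verify a solitary positive through receptor knockdown or antibody inhibition.
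5. Leave entirely negative lines unresolved. Failure of many unrelated envelopes favours a post-entry block, but placing the block takes an independent entry assay.
6. From the red fraction p, obtain m = −ln(1 − p), then T = (m − m_background)/v for stock volume v. Rank by log10(T_line/T_reference), using the same stock on one susceptible reference line throughout. Express nondetections as upper bounds, and display VSV-G as a fifth envelope.

Support for this approach comes from a handful of resistant lines and replication-competent VSV carrying rhabdovirus glycoproteins, with the blocks inferred. Its extension to single-cycle particles is reasoned, and the score has not been validated. Each pairing must still be measured, and a positive does not demonstrate growth of the glycoprotein's parent virus.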